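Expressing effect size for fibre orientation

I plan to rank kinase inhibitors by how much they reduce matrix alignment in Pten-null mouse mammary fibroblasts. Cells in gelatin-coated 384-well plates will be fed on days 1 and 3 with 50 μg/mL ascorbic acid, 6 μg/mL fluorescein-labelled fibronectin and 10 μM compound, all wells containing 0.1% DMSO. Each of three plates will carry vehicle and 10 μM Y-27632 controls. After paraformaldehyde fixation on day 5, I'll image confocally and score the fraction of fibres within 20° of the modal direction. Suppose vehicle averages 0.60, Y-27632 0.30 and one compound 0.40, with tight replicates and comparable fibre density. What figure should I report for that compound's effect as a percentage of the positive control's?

Your score relies on having resolvable fibres in a roughly planar matrix, with a meaningful dominant direction in each field. Fibroblast-derived fibronectin matrix fits that description, and comparable fibre density makes it unlikely that the lower scores simply reflect missing matrix.

One feature of the score is that random fibres do not give zero. A window of 20° either side of the mode covers 40° of the possible 180°, so the floor is about 0.22, or slightly higher because the mode is picked from the same data. That matters if you quote a percentage loss of alignment relative to vehicle. It cancels when you compare two differences from vehicle, however, and Y-27632 at 0.30 is still above the theoretical floor.

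Four days in DMSO could also influence the cells, but 0.1% is generally well tolerated and is present in every well, so any common shift is already in your baseline. To distort the comparison, it would have to interact substantially with one inhibitor and not the other, which is unlikely at this concentration. The vehicle score of 0.60 also shows that the cells still align their matrix well.

Report about 67% of the positive control's effect. The compound lowers the score by 0.20 and Y-27632 lowers it by 0.30, giving (0.60 − 0.40)/(0.60 − 0.30). Calculate this against each plate's own controls, then summarise across the three plates, and describe it as the relative effect at 10 μM.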